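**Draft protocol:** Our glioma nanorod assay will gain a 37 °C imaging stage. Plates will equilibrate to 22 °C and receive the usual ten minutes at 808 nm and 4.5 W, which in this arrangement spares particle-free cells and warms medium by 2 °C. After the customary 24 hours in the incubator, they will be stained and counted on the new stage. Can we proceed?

**Comments:** Adding a heater while keeping an old exposure raises the question of lost thermal margin, since warmer samples need less heating to suffer damage. Cells irradiated at 37 °C can tolerate three- to fivefold less power, probably for this reason, which exaggerates apparent particle killing.

But the cells must be warm while the beam is on. Yours still start irradiation at 22 °C and meet the heated stage a day later, so the established power remains valid.

1. Equilibrate the plates as written.
2. Irradiate at 4.5 W with your normal controls.
3. Stain and count at 24 hours on the new stage.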